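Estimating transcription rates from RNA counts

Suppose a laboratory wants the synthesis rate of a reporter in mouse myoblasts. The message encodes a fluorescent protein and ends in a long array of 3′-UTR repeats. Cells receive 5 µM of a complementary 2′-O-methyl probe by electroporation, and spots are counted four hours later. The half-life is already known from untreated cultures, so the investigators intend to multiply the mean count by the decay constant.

Each spot forms when many beacons bind one transcript in a cell that is still making and destroying RNA. Binding can itself increase the message and its protein, probably by slowing decay. Multiplying an enlarged count by an untreated decay constant would then overstate synthesis.

Fortunately, detection can saturate below the dose that disturbs expression. About 0.4-0.8 µM may be enough, while increases can appear from around 1.6 µM. Some lines are unaffected, and little is known about early time points, so each system needs two separate checks.

To check counting, load 0.05-5 µM, fix at five hours, and plot the share of coding-region FISH spots that have a beacon partner. To check expression, compare loaded and mock-electroporated cells by quantitative RT-PCR and flow cytometry at four and 24 hours. The first check cannot replace the second, since FISH counts surplus transcripts too.

Recount at the smallest dose on the plateau that preserves expression. After allowing for detection efficiency, calculate the steady-state synthesis rate as mean count × ln 2 / half-life.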